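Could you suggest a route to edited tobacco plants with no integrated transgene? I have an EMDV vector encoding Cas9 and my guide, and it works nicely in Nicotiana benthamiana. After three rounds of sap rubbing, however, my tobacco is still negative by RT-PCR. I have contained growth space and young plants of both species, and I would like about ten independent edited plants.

Let N. benthamiana pass the vector down through a graft, with tobacco as the rootstock. A tobacco shoot on top looks like the better phloem sink, but expect only about a third as much editing that way. Support for this is narrow and the mechanism is unproven, so sequence your leaves before committing them to culture.

Under insect-proof containment, decapitate tobacco aged six to eight weeks, leaving several leaves and buds. Insert an N. benthamiana wedge into the split stem and wrap it. Heal for seven days at 27°C and 80% humidity in continuous light, then move to 25°C with 16-hour days. Only then rub fresh infected sap onto two scion leaves.

Tobacco side shoots should show symptoms in about four weeks. A week later, collect young, symptomatic leaves and regenerate from the most edited ones without selection.

Halve their indel frequency to predict your edited fraction, since regeneration seems to favor uninfected cells. Leaves at 50% would call for about 40 regenerants to get ten, plus spares. Check edits and virus separately.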